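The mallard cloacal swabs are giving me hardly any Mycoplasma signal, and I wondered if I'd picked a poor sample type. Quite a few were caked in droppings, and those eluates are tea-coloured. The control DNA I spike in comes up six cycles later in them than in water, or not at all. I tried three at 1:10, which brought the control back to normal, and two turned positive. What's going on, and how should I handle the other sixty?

You have PCR inhibition from the faecal material. A six-cycle delay is roughly a 60-fold loss of apparent signal, and dilution restoring the control and revealing positives confirms it. Cloacal swabs are a reasonable sample for mallards, but your undiluted negatives can't be trusted yet.

Run the other sixty at 1:10 with the spike in every well, including the clear eluates, since colour is an imperfect guide. Accept a negative only if the control comes within about two cycles of its value in water, and record anything else as inhibited.

Dilution costs about 3.3 cycles and can hide light carriers. If you need prevalence, put the negative and inhibited extracts through an inhibitor-removal column and retest them neat. Try that first on half a dozen, including your two positives, to check recovery. A cheaper option is BSA at about 0.4 µg/µl in the reaction, or an inhibitor-tolerant master mix, either of which may let you use 1:5 or neat template. For stubborn samples, re-extract any leftover material with a stool or soil kit. Keep the same decision rule throughout, and leave unresolved samples out of the denominator.

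Next time, clear droppings from the vent, swab the mucosa, and take a fresh swab if the first comes out caked. Adding a choanal swab gives you cleaner material and picks up respiratory carriage.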